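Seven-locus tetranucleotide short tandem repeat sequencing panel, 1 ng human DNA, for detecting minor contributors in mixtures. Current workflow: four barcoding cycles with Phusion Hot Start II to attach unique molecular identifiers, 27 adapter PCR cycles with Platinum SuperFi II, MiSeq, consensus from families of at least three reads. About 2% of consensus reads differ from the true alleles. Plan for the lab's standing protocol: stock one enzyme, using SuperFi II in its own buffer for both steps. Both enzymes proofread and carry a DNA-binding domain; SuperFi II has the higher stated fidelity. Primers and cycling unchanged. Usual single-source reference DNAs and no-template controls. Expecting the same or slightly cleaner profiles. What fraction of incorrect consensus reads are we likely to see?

For the profiles to stay the same or improve, SuperFi II has to be at least as good as Phusion at avoiding whatever makes up that 2%, so let's work out where it comes from. Consensus removes most errors from the adapter PCR, because they usually affect only part of a family. An error made while the identifier is being attached can be inherited by the whole family. So you're changing the enzyme in the four cycles that consensus protects least, and its good behavior in the other 27 tells us little.

Would higher fidelity help there? Taking Phusion at roughly one substitution per million bases, a 200-base target copied four times gives under 0.1% incorrect molecules. Even eliminating those would barely move 2%. With tetranucleotide repeats, I'd expect most of the remainder to be stutter, usually the loss of one repeat unit.

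Stated fidelity doesn't measure that. A slipped strand can reanneal one repeat out of register with a perfectly paired 3′ end, leaving proofreading little to recognize. Both enzymes have a DNA-binding domain, which may help, but sharing that feature doesn't establish equal slippage. That depends on how each enzyme pauses, lets go and rebinds within a repeat, in its particular buffer.

And the buffer is changing too. SuperFi II's is formulated to alter primer annealing, so identical primers and cycling needn't give identical barcoding efficiency. With only about 300 copies of each locus in 1 ng, poorer capture could cost you a minor contributor's few molecules. Your no-template controls won't reveal either problem. The reference DNAs could, but you'd want that answer before rewriting the protocol, since extra stutter lands exactly where minor alleles can sit.

So I can't give you a defensible percentage from these specifications. I'd expect almost no gain from the higher fidelity, and the total could exceed 2%. If stutter dominates, twice the slippage during barcoding would take you toward 4%, though neither the size nor the direction of the change is known. Keep Phusion for barcoding for now, and run both workflows side by side on replicate 1 ng reference samples. Move to one enzyme only if consensus stutter and usable family counts are no worse at each locus.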